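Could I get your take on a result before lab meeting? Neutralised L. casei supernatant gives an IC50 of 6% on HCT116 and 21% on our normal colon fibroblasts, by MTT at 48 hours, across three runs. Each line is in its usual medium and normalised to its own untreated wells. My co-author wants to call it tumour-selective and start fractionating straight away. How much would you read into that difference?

I wouldn't call it tumour-selective yet. If you used MRS, the broth alone could explain a 3.5-fold gap. A few percent can halve the MTT signal in sensitive lines, even when neutralised, while others tolerate roughly ten times more. Your lines' tolerance needs measuring.

My next suspect is growth rate. HCT116 doubles roughly every 20 hours and fibroblasts much more slowly, so anything cytostatic looks selective at 48 hours. Then come the media, since differences in serum, glucose and buffering can shift sensitivity, and normalising to untreated wells doesn't correct that. Neutralising also leaves lactate, any acetate from the broth and extra salt, which could explain the activity. Finally, MTT measures metabolism, which may change without cell loss.

I'd run one more dose response, from 40% down to about 0.1%, with both lines adapted to a shared medium. At every dose, include pH-matched uninoculated broth, plus broth with lactic acid matched to your supernatant and neutralised identically. Count cells or nuclei at dosing and at 48 to 72 hours, with a dead cell stain, and calculate GR50, which corrects for division rate. If a shared medium won't work, test HCT116 in both.

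Compare the lines where broth leaves both about 90% viable, since badly damaged controls give unreliable ratios, or compare each line's ratio of broth IC50 to supernatant IC50.

If the gap survives and the supernatant clearly beats the matched broth, start fractionating with a 3 kDa cutoff, processing broth alongside, and add a second tumour line and normal colon epithelial cells before claiming selectivity. For lab meeting, say "HCT116 was about 3.5-fold more sensitive than fibroblasts by MTT under their usual culture conditions, with broth controls still to come."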